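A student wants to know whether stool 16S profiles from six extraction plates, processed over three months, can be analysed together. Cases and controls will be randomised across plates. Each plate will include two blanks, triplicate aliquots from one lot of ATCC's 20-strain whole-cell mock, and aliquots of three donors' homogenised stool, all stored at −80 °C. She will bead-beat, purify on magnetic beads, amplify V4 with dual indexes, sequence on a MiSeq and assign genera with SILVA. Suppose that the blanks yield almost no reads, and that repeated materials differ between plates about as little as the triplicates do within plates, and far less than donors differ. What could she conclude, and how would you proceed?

Let's start with a bacterium in the stool and ask what could make its contribution depend on the plate. It first sits in the freezer for up to three months. Drift at −80 °C should be slight, and the repeated donor aliquots would reveal it. Next it has to break open, and uneven bead-beating could leave tough Gram-positive cells intact in the discarded debris. A DNA standard would miss that, but her mock contains whole cells, so it tests lysis too.

The released DNA must then bind to beads, elute and amplify amid stool inhibitors. A clean mock could behave well while real samples varied, but the three donors cover that possibility, and they are just as stable. Foreign DNA could enter from reagents or neighbouring wells. Two blanks cannot exclude every splash, but nearly empty ones argue against widespread contamination, especially beside the large amount of DNA in stool.

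Finally, V4 primers favour some templates, 16S copy numbers differ, and SILVA cannot separate every genus over so short a region. These effects can distort abundances identically on every plate, so agreement does not show that the percentages are true. Her question, though, is whether plates are comparable, and a shared distortion does not prevent that. We might also worry that a disease effect will be much smaller than differences between donors. However, variation between plates is already about as low as variation within them, and randomisation keeps any remainder from systematically tracking case status.

She can reasonably conclude that plate and processing date add little variation to genus profiles, with less assurance for rare genera absent from the repeated materials. I am fairly confident that the risk of a misleading plate effect is low, and I would go ahead as planned and analyse all six plates together.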